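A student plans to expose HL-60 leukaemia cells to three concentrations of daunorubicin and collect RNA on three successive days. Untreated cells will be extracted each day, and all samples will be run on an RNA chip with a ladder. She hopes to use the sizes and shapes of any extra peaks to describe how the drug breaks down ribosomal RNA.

Question 1. What must she do before turning any peak pattern into a mechanism?

She must run a Mycoplasma PCR, with positive and negative controls, on the culture her RNA comes from. In doxorubicin-treated A2780 cells, infection replaces diffuse rRNA fragments with a few sharp bands that resemble specific cleavage. That effect is not established for her cells or drug, but the test is cheap enough to do regardless.

Question 2. Suppose the ladder and untreated samples are intact, while treated samples smear more with each day and dose. Should she discard them as bad extractions?

No. That pattern points to treatment, so she would be throwing away the response she wants to study. It does not exclude infection, and she still needs the PCR.

Question 3. How should the PCR result direct her work?

A positive result means repeating the series in never-infected cells, or in cells cured with antibiotics and then confirmed negative. A negative result lets her report an exposure-dependent smear as drug-induced degradation, or pursue sharp, treatment-dependent bands as specific cleavage.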